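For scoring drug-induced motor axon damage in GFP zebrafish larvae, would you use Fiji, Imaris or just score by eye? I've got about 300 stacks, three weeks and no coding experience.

I'd use Fiji, with blinded scoring by eye as the main readout and one simple length measurement to support it. That needs no coding, and at five to ten minutes per stack it takes 25 to 50 hours.

1. Make maximum projections with Process > Batch > Macro, using the Macro Recorder to capture the command. Keep the stacks for ambiguous cases.
2. Have a colleague code the filenames, or use the Blind Analysis Tools plugin.
3. Use about 20 images spanning controls and damaged larvae to define normal, truncated, abnormally branched, fragmented and missing axons. Keep an example of each beside you.
4. Score the same five to ten segments on one side of each larva, using the yolk extension as a landmark, and calculate the percentage of abnormal axons.
5. Trace three to five ventral axons with the segmented line tool, or SNT for tilted larvae. Normalise to trunk height, since developmental delay also shortens axons.
6. Have someone rescore 10 to 15% to check agreement. Analyse one value per larva for each measure, accounting for clutch.

Imaris is better if 3D branching is your main question and you already have a licence and someone to train you. Otherwise, correcting its traces could consume your three weeks. If time runs short, score everything and trace a random subset from each group.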